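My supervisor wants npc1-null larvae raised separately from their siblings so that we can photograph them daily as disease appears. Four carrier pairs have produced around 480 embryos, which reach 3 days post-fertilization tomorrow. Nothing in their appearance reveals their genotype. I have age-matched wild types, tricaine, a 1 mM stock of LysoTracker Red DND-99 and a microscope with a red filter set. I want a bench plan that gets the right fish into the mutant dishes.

I must build the day around a two-hour wait after staining. All genotypes take up this dye, and mutants start out only slightly brighter, so sorting immediately would let in many siblings. In clean water, the siblings' olfactory placodes fade while the mutants' stay bright, presumably because their lysosomal compartment is enlarged.

1. I will divide the larvae into four batches with staggered starts, so that each waits equally long. Each gets a parallel dish of wild types.
2. I will rinse them twice in egg water.
3. I will dilute the stock 1:1000 to 1 µM and stain for one hour in darkness.
4. I will rinse three times.
5. **I will leave them in dye-free egg water for two hours, dark and at 28.5°C.** This creates the contrast, and quick rinses will not do the same job.
6. I will anesthetize a few at a time in 0.16 mg/ml tricaine and find the paired placodes, just in front of the eyes, under red fluorescence.
7. I will inspect the wild types first. If they still glow, I will change the water and wait longer.
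8. I will keep the incross larvae whose placodes remain strongly fluorescent, rinse off the anesthetic and plate them.

Each batch needs just over three hours before sorting. About 120 larvae should qualify overall, and a large excess would make me suspect incomplete washout. I cannot assume that the dye distinguishes carriers from wild types among the rest.

Nearly all my picks should be mutants, but the supporting evidence is thin. I will score a pilot group at one, two and three hours, then genotype both bright and dim fish. Purity is mutants picked divided by larvae picked, and recovery is mutants picked divided by all mutants. Since we are following development, I will also compare stained and unstained wild types.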